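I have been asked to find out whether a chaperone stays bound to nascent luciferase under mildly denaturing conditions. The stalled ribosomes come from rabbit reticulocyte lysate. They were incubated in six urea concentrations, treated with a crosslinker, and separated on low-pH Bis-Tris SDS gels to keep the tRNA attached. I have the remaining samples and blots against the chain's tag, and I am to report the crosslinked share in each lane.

A chain that still carries its tRNA can run differently depending on the urea it has seen, even after SDS is added. At intermediate concentrations the band may sit lower than it does without urea. If I drew one straight strip across this blot, I could miss uncrosslinked material and overestimate chaperone binding. I might also mistake the lowered band for clipped luciferase.

So I need a matching urea series without crosslinker to locate peptidyl-tRNA in every lane. After incubation, I will treat half of each sample with RNase A and run the halves side by side. If the digested chains line up at their free position, the displacement depends on tRNA and is no evidence of cleavage or unfolding. If they stay uneven, I will look into incomplete digestion, proteolysis and gel distortion. Then I can box each resolved species where it actually runs.

The behaviour is known from a single protein system, so it may differ in my mammalian preparation. These controls will tell me whether it occurs.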